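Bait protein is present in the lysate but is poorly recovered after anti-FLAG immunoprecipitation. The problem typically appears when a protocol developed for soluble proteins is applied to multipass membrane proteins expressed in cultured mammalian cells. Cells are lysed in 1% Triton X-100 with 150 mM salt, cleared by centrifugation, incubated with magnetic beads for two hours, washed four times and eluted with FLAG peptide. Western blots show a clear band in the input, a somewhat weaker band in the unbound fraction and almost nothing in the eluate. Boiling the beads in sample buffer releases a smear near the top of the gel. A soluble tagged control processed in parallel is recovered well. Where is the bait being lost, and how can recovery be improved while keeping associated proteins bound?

Most of the captured bait is probably staying on the beads. The high smear suggests that peptide fails to release it and boiling then aggregates it, as is common with multipass proteins.

To check, split the washed beads. Elute half directly in SDS sample buffer at 37°C for 30 minutes, and treat the rest with peptide followed by the same SDS step. Blot equivalent amounts of input, unbound, washes and eluates without boiling, alongside an untagged control to confirm that the smear is bait.

The likely causes, in order, are:

- The bait aggregates or sticks to the beads. SDS releases it but peptide does not. Keep detergent and 150 mM salt in every buffer, especially the elution, where it is easily omitted. If Triton is already present throughout, solubilise in 1% DDM with 0.1% cholesteryl hemisuccinate for an hour at 4°C, then wash and elute in 0.05% DDM with 0.005% cholesteryl hemisuccinate and 10% glycerol. For fragile complexes, try 1% digitonin or GDN, reduced to 0.1% or 0.02% respectively after lysis.
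- Peptide competes poorly with an oligomeric or 3xFLAG bait. If stronger elution rescues recovery, this is the cause. Use 3xFLAG peptide at 0.2 to 0.5 mg/ml for two 30-minute rounds with mixing.
- Capture is incomplete, as the unbound band suggests. If fresh beads recover more from that fraction, double the beads. Otherwise, lengthen the linker or move the tag to the other terminus.

For the next attempt, I would combine DDM, stronger peptide elution and no boiling. Clear the lysate at 100,000 g for 30 minutes if possible, since a benchtop spin leaves unsolubilised material, and use three quick, cold washes. Follow a known partner too, because better bait recovery does not guarantee an intact complex.

If peptide still fails, warm SDS elution suits Westerns, and on-bead digestion suits mass spectrometry. For native complexes, add an HRV 3C site and cleave the bait off at 4°C.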